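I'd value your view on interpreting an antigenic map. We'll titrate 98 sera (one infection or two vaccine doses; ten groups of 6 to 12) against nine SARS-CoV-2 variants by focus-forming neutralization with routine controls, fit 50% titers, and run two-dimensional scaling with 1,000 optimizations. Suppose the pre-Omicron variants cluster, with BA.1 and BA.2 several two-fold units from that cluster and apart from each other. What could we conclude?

Your focus counts respond to how much virus can still infect cells after meeting serum, so a titer reflects antibody specificity, the serum's overall strength and the virus's general ease of neutralization. Scaling uses drops from each serum's best titer, which largely removes overall strength. If the variants were antigenically alike, sera would have similar profiles across all nine, and you would see one loose cloud.

Could titration error and groups of 6 to 12 split that cloud by chance? Error is typically around one two-fold step or less, and each variant is positioned by dozens of informative titers. Creating a gap of several units would require errors of roughly eightfold or more in the same direction across many sera. Noise could reorder neighbors within the cluster, but is very unlikely to create the large separations. The 1,000 optimizations guard against a poor local fit, while bootstrapping will show positional uncertainty.

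A virus that is generally hard to neutralize, or was added in excess, could also look distant. It would give low titers even with its own sera, however, and routine input controls make a dosing error this large unlikely. Real antigenic differences give reciprocal patterns, with each serum group favoring its own variant.

Finally, many early sera may fall below detection against Omicron, giving only minimum distances. The exact BA.1 to BA.2 spacing will therefore depend most on sera that measurably neutralize at least one of them, particularly any from Omicron infections. This mainly limits precision.

You could reasonably conclude that the pre-Omicron variants are antigenically similar, and that BA.1 and BA.2 are substantially distinct both from them and from each other, with each unit representing about a two-fold titer change. That describes neutralization by sera after one infection or two doses, and does not directly measure protection or the breadth of boosted responses.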